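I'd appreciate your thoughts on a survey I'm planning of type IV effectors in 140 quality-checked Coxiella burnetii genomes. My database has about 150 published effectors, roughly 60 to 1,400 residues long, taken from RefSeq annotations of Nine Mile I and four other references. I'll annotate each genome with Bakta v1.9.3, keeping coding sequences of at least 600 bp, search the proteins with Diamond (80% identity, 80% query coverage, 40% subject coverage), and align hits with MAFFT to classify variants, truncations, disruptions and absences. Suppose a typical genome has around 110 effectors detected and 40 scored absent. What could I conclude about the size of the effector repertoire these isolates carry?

You could conclude only that a typical isolate carries at least about 110 of these effector genes, intact or otherwise. The 40 cannot yet be called absent.

I did wonder whether Bakta would call genes differently from RefSeq. It may shift some starts or miss a few small genes, but your coverage thresholds tolerate modest boundary changes. The much larger loss comes just afterwards, because keeping only coding sequences of at least 600 bp discards every protein under about 200 residues. Your database goes down to 60, so those short effectors will be scored absent in every genome, even when perfectly intact. Longer effectors broken into short fragments will also look absent when they are really disrupted.

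Count the database entries under 200 residues, since they could explain many or most of your 40. Running Nine Mile I through the pipeline should show it losing its own short effectors. Then remove the length filter, rerun, and check the remaining absences against the assemblies with tblastn before quoting a repertoire size.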